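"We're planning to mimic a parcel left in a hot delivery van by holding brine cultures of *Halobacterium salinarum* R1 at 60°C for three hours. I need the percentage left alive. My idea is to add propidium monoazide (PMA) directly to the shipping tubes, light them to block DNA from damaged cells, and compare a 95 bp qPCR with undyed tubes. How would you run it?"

"Change the preparation, because PMA in brine suppresses heat-killed R1 poorly and you'd score some dead cells as survivors. Move the cells gently into 2 M NaCl, 25 mM KCl and 15% sucrose. That alone won't suffice, so also give 5 mM EDTA for 10 minutes before 50 µM PMA, and amplify a 579 bp 16S target. Handling could hurt stressed cells, so compare live/dead staining before and after pretreatment. Start your van simulation once the dye leaves live controls essentially unshifted and delays killed controls (70°C, 10 minutes) by at least ten cycles."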